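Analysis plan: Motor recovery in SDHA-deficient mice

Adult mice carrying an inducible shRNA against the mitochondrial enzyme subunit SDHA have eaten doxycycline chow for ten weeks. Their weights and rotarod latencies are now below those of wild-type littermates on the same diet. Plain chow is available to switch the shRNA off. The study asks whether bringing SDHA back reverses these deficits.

The primary contrast will compare mice randomized to shRNA-resistant Sdha AAV, dosed for near-normal expression, or empty vector, with doxycycline unchanged in both. Greater improvement with Sdha over twelve weeks will support rescue.

Withdrawal will serve only as a comparison. It also removes an inhibitor of mitochondrial translation that may selectively harm deficient mice, so neither littermate controls nor a genotype × withdrawal test can credit recovery to SDHA. Because evidence for that sensitivity is mixed, we will check it by giving doxycycline to mice depleted of SDHA by another method.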